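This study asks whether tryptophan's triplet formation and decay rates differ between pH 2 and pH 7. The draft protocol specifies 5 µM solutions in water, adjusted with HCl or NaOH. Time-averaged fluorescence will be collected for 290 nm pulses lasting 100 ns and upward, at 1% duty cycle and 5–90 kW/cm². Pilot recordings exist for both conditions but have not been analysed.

**Eligible data.** Rates will come only from solutions remade with 40 mM HEPES and titrated to each target pH. Unbuffered acid produces a fluorescence increase at 0.5–10 µs, attributed to light-driven protonation changes. Because it counteracts triplet relaxation, the pilot recordings could falsely suggest that acid abolishes the triplet. HEPES evidently hastens proton exchange, even well outside its buffering range.

**Acceptance check.** We will compare 0, 5, 20, 30 and 40 mM HEPES at 90 kW/cm². The highest concentrations must give matching shapes, since a falling curve can still contain a hidden increase.

**Model.** At each pH, a global fit will include a triplet, a radical and a slower dark state. Triplet amplitude is b/(b + kt), and its relaxation rate is b + kt, where kt is the decay rate. Below saturation, b equals excitation rate × fluorescence lifetime × intersystem crossing rate. We will use lifetimes of about 1 ns in acid and 3 ns at neutrality.

**Interpretation.** Neutral, aerated samples should give kt near 0.74 µs⁻¹. That value is not independently established in acid, so we will fit it freely there.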